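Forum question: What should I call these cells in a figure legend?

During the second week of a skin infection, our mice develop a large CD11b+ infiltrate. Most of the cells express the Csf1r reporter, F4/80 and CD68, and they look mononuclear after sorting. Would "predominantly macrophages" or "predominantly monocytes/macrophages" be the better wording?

Best answer: Neither is justified yet. Inflamed mouse skin can contain Ly6G+ cells, probably not derived from monocytes, that share all those features and accumulate after monocytes do. Evidence comes from only a few infections, so check yours. Stain Ly6C and Ly6G (clone 1A8, since Gr-1 binds both) on CD11b+ singlets lacking CD19, CD90 and NK1.1. Ideally, check origin in separate CX3CR1 reporter mice. "Predominantly monocytes/macrophages" requires that most cells also be Ly6G−. Until then, write "CD11b+ myeloid cells" and list the features you observed.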